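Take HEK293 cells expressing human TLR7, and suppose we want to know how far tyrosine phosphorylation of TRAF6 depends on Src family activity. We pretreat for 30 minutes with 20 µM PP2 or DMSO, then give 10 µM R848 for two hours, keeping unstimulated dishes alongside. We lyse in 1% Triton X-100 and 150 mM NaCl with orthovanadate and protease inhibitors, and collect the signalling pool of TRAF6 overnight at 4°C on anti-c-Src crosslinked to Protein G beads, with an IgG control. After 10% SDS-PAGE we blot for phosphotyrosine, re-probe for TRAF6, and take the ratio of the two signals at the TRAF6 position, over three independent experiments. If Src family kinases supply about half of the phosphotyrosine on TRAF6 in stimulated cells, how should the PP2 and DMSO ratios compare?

We might expect PP2 to halve the ratio, since dividing by TRAF6 should correct for recovery. However, we are precipitating c-Src, which runs at about 60 kDa, essentially on top of TRAF6. As the bait, it will probably far outnumber the associated TRAF6, and it carries phosphotyrosine at its activating and inhibitory sites. Neither the IgG control nor re-probing separates these signals. Our ratio will therefore mostly represent Src phosphorylation divided by TRAF6 recovery, and PP2 can change both. We cannot expect a halving, or attribute one to TRAF6. We should instead boil lysates in 1% SDS, dilute them, precipitate TRAF6 itself, and confirm that Src is absent before comparing ratios.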